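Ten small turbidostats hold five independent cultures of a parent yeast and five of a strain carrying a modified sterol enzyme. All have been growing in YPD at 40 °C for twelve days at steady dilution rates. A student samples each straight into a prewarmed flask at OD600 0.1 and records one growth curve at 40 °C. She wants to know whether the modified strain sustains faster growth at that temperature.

Most people would fit a growth rate to each curve and compare the strains. Whether that works follows from what the cells contain at inoculation.

Suppose a cell carries an amount M of enzymes and lipids made at 30 °C. Each doubling in the heat halves its share, leaving about M/2^n after n doublings. While n is small, both strains may depend on that material. This is a plausible, unproven reason why a benefit can be hidden for a day or two after a shift, and why freshly shifted cultures need about seven daily passages before comparison.

These cells, however, have spent twelve days growing steadily at 40 °C. Even two doublings a day gives n = 24, leaving less than a ten-millionth of M. The prewarmed flasks introduce no new shift, so a single curve already reflects sustained growth.

She should therefore proceed as usual. In exponential growth, ln OD = ln OD₀ + μt, so the slope of ln OD against time gives each culture's rate μ. She can then compare the two sets of five slopes with a two-sided Welch's t-test.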